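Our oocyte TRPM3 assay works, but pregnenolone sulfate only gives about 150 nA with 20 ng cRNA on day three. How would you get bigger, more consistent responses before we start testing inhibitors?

I'd first improve the stimulus and recording voltage, since TRPM3 rectifies strongly outward and pregnenolone sulfate alone gives little inward current.

1. Run ramps from −100 to +100 mV and measure at +80 mV, subtracting baseline and checking water-injected controls.
2. Use 50 to 100 µM pregnenolone sulfate, freshly diluted from DMSO. Try a few µM CIM0216 on spare cells, since a large response means expression is adequate.
3. Warm the perfusate to a steady 30 °C or so, because heat potentiates the response.
4. If currents remain small, inject 40 to 50 ng of intact, capped cRNA and record on days four and five. A vector with Xenopus globin UTRs, such as pGEMHE, is the next step. Check your splice variant too, with mouse TRPM3α2 being the usual choice.
5. For consistency, use nominally calcium-free solution with 1 mM magnesium, or inject EGTA. This suppresses the variable calcium-activated chloride current, although the total signal may shrink.

For inhibitors, aim for about 1 µA and bracket each test with agonist-only applications to track rundown. Match DMSO throughout and include primidone or isosakuranetin as a positive control. Stick with pregnenolone sulfate if you can, because inhibitor potency may differ with CIM0216.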